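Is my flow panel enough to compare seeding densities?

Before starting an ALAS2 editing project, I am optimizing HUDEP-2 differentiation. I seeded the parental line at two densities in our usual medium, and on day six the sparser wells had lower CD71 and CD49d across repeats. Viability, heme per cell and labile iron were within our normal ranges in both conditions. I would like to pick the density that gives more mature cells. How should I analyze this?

Apply the same CD71 and CD49d gates to both densities and compare the fraction of cells in the late gate. First exclude debris, doublets and dead cells, then select the glycophorin A-positive population. Calculate the difference between densities within each independent differentiation, and report its mean with a confidence interval. If the sparser wells consistently contain more late cells, choose that density.

This reading becomes unsafe when heme synthesis is defective or cells are loaded with iron. Under those conditions, the two markers can drop together in a culture that is actually less mature, so cytospins and a metabolic rescue have to decide the direction. You are using parental cells with normal heme and labile iron in both arms, which leaves no such reason to distrust the panel. You do not need a rescue arm or a staggered harvest for this choice.

Describe the result as greater maturity on day six, since a statement about speed would take a time course. Revisit the staging when you begin working with ALAS2 mutants.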